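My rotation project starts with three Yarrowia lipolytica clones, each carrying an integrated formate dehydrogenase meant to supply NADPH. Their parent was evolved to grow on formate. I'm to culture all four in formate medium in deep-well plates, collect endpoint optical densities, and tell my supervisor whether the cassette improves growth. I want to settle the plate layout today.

Ordinarily I'd discard clones that merely match their parent, but that can waste a good enzyme. In one formate-evolved Yarrowia line, its roughly twofold density advantage appears only once oxidative stress is relieved. My layout therefore needs replicate wells of each strain with 10 mg/L of the antioxidant butylated hydroxytoluene, and with solvent alone. Whether NADPH drives the stress is unsettled, and its reported effects on reactive oxygen species vary between laboratories, so I'll stain these strains and their derivatives. If only protected clones pull ahead, the cassette stays and I add SOD3 or GSR1.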